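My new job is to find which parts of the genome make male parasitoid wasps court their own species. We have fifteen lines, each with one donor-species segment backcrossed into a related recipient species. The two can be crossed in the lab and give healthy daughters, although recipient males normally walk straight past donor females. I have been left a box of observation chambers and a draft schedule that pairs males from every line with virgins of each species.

That schedule could give me a column of zeros. If rejection rests on several redundant cues, a segment could change the response to one while the rest still stop courtship. I need a female that is disfavored but sometimes courted, so I will pilot F1 daughters beside both pure species. They must carry the donor cue, and males with the whole donor chromosome should prefer them to recipient females. Support for this approach is thin and comes from flies, so those checks decide whether I use it.

If they pass, I will give half of each line's males F1 females and half recipient females. My score is the fraction courting F1 females minus the fraction courting recipient females. Carriers may simply be sluggish, which would make comparisons with segment-free males misleading, so the other lines will be my reference.

I will look for positive differences, using Fisher's exact test within each line and Holm correction across lines. If the cue is a transferable scent, I can check hits with scented and solvent-treated recipient females.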